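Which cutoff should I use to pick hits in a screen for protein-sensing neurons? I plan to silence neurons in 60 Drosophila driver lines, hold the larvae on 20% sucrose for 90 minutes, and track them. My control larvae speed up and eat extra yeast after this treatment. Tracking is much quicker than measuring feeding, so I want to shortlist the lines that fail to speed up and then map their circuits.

Check what speed measures before choosing a cutoff, because this screen could hand you thirst neurons. Your treatment is 0.58 M sucrose, which draws water from larvae and roughly doubles their drinking. A quarter of an hour on water brings crawling back to about normal although they have eaten no protein. Extra yeast feeding does not validate speed as a substitute readout.

Start with your control genotype. Track fed larvae, larvae kept on sucrose, and larvae given 15 minutes on plain water after sucrose, using the same brief rinse for all. If water removes the increase, drop speed as your measure of protein hunger.

Screen on yeast intake instead, comparing each line with its own fed baseline and genetic controls. Validate that readout by confirming that intake stays normal after complete food containing 20% sucrose. Measure drinking in your hits too, to see whether the defect extends beyond protein appetite.

Lines that only fail to accelerate could affect water balance, sugar responses or movement itself, so test them further before mapping them as protein sensors.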